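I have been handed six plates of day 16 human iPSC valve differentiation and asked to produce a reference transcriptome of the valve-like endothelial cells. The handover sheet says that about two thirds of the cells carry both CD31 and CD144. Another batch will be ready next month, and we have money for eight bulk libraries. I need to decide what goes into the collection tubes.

Ordinarily I would collect every double-positive cell, but that would build vascular endothelium into our reference. If a fifth of those cells were vascular, a gene expressed ten times higher in vessels would read 0.8 + 0.2 × 10 = 2.8 times its endocardial level.

So I need to split the CD144+ gate. NPR3 is tempting, but selecting on it would throw away valve cells. I will take LEPR+ CLDN5− cells as endocardial and send CLDN5+ cells to a second, vascular tube.

These plates will be my pilot, since I cannot assume that the sort transfers to our line. I need a viability dye, singlet gating, fluorescence-minus-one boundaries and antibodies to extracellular epitopes. I also need live vascular cells that stain for CLDN5, or a negative result will mean nothing. Should LEPR be dim, I will settle for CD144+ CLDN5− and confirm LEPR enrichment by qPCR.

Libraries get made only if both tubes express CDH5 and the endocardial one has more ADGRG6 and less A2M. I will label the reference fetal-like and endocardial-enriched, because chamber cells pass this gate too.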